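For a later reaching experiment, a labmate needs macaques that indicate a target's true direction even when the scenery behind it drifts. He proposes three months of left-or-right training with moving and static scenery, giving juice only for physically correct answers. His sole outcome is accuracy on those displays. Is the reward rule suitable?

Yes, it suits his goal. Paying for physical correctness is a concern when the aim is to measure an illusion. It drives simulated learners with separate criteria to cancel their bias, and monkeys probably compensate likewise. Here, however, the outcome is accuracy, so any such compensation counts as success, as would a real change in perception. A reward boundary that followed the illusion would pay for the very errors he wants removed. He should reward true direction and track percent correct for each background as training proceeds.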